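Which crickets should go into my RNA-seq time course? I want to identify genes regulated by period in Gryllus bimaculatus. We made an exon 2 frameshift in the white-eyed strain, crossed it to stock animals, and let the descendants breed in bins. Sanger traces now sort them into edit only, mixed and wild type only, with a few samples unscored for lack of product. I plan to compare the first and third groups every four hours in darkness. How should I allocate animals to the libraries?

Allocate them only after confirming that each has two copies of exon 2. White-eyed stock can carry a large period deletion that removes this exon and mimics a knockout. Your traces cannot see that chromosome. "Wild type only" could mean one intact copy, "edit only" could mean a frameshift opposite the deletion, and unscored animals could be deletion homozygotes. More libraries will not repair mislabeled groups.

1. Test both sexes, including the unscored animals, for exons 1, 2 and 3 and an unlinked control. Homozygotes for this deletion retain exon 1 and the control but repeatedly fail at exons 2 and 3.

2. If that pattern appears, map it with amplicons along the gene and sequence cDNA amplified from exon 1 to exon 16. The known allele's transcript lacks exons 2–10. Keep these animals apart as references.

3. Gauge the problem in the unedited stock. Under random mating, an autosomal allele gives q² homozygotes and 2q(1−q) carriers, so even 1% homozygotes would imply 18% carriers. Finding none in a few dozen clears nothing.

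4. Above all, run quantitative or digital PCR on every breeder and sampled animal. Place the assay within the deleted region but clear of your edit, and normalize to a single-copy autosomal locus. Keep ratios near 1 and exclude those near 0.5.

5. Since bin breeding lost the pedigree, set up single pairs of cleared virgin edit heterozygotes. Recheck offspring copy number and rhythms before combining families. Call an animal homozygous for the edit only if it has two copies and both parents carried the edit.

6. Spread verified knockouts and their wild-type siblings across time points, balancing family and sex.

This deletion is known from a single colony, and its effect in heterozygotes is unreported, so do not assume carriers have normal expression. Validate the copy assay in your lab, using offspring of a deletion homozygote and an intact animal if available.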